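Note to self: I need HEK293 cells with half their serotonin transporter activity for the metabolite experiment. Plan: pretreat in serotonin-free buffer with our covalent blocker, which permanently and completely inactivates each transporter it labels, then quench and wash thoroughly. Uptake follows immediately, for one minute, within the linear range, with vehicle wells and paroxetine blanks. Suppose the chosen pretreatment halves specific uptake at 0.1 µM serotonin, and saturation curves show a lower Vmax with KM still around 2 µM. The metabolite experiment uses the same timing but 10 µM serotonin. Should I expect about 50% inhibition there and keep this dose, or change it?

With a KM of 2 µM, moving from 0.1 to 10 µM serotonin takes each working transporter from about 5% to about 83% of its maximal rate. That would greatly weaken a reversible competitive inhibitor. Here, though, labelling is completed without serotonin, the bond is permanent, and free blocker is quenched and washed away. Serotonin added afterwards can neither displace the label nor change how many transporters received it.

Each labelled transporter is completely inactive, so the remaining uptake comes from unlabelled ones. The lower Vmax with unchanged KM indicates that these behave normally, and argues against residual competitive blocker or a modified population with altered affinity. Treated and vehicle wells therefore share the same saturation factor at any serotonin concentration, and it cancels in their ratio. At 10 µM, vehicle wells should run at about 83% of the original Vmax and treated wells at about 42%, which is still half.

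Recovery through new synthesis or delivery of internal transporters to the surface could matter after a long delay, but uptake starts immediately and lasts one minute, exactly as in the calibration. Nonspecific uptake may be a larger share of the total at 10 µM, but the paroxetine blanks subtract it, so it does not change the inhibition of specific uptake. Substrate depletion is proportionally smaller at the higher concentration, and working within the linear range means that the measurement reflects transport rate.

Expect about 50% inhibition of specific uptake at 10 µM serotonin, and keep the pretreatment dose as it is.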